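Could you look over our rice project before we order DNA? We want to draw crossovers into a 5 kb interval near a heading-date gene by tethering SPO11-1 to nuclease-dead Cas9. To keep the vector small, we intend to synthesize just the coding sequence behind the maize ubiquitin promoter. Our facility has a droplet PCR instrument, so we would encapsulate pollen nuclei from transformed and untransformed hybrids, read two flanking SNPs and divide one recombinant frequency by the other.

Change the order to genomic SPO11-1 with its introns. In rice, the cDNA fusion under that promoter can fail to complement the sterile mutant, so it should not be expected to stimulate crossovers. Missing splice forms or intron-dependent expression might be responsible, but neither is established.

1. Establish function. Transform callus from seeds of a spo11-1 heterozygote, find the homozygous mutant regenerants and score fertility against dCas9-only controls. A wild-type background would hide a dead construct. Confirm that the fusion is intact in anthers, since free SPO11-1 could also restore seed set.

2. Generate plenty of hybrid events, as perhaps only one percent will be suitable. Measure full-length protein, every guide individually and target occupancy by ChIP-qPCR. Occupancy alone does not show activity.

3. Add a third pollen sample. Mix pollen from both inbred parents and process it alongside the two hybrids. It contains no true recombinants, so every recombinant call measures error. A droplet holding material from two nuclei, for example, can mimic a crossover if some alleles fail to amplify. A few false calls per thousand would rival your signal.

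4. Pilot the droplets. Reject probes with poor allele separation, and determine loading and background on your own instrument. Allow provisionally for only a fifth of nuclei yielding genotypes.

5. Divide recombinants by genotyped nuclei to get T for the transformant, C for the control and B for the mixture. Report (T − B)/(C − B) beside T/C, which understates a real increase. Propagate error from all three counts, because C − B will be small.

6. Repeat with progeny still heterozygous across the interval, including siblings with the fusion but no guides. Check the baseline in F2 plants, counting two meioses each.

Results vary between laboratories, and even a working fusion may do nothing, so complete that last step before claiming an effect.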